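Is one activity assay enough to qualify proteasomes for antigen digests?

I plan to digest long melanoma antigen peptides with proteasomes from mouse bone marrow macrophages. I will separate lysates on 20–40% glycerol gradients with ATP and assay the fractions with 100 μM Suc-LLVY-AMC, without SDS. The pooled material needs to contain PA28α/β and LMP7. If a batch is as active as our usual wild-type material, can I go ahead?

Blot the pool for PA28 and LMP7 first, because normal activity confirms neither. Although PA28 strongly stimulates purified 20S cores, macrophage fractions prepared your way cleave this substrate almost normally when PA28α/β is knocked out. LMP7 loss does lower cleavage on these gradients, with core abundance preserved, but labs disagree, and other preparations give similar or much higher activity.

To learn what your assay can detect, prepare wild-type, PA28α/β-knockout and LMP7-knockout macrophages beside your batch. Confirm them by blot, compare cleavage at equal protein loads, and repeat with independent cultures. Activity earns a place as a first screen only for a protein whose knockout reproducibly differs from wild type, in either direction.

If your digests require PA28 bound to cores, also probe a native gel for α4, Rpt6 and PA28β. Look for PA28β that travels with α4, apart from free PA28, and is absent from the PA28 knockout.

Commit your peptides to a batch only once its blots show both proteins.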